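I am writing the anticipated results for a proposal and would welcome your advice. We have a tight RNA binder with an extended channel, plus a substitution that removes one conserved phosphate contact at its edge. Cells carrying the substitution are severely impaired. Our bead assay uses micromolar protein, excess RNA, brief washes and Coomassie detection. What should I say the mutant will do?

Write that recovery will probably be similar to wild type or modestly lower. Sick cells need not mean lost binding, because the channel's other contacts remain.

Support this by estimating occupancy as free RNA/(free RNA + Kd). If free sites exceed Kd two hundredfold, a tenfold affinity loss still leaves about 95% bound. Brief washes should preserve a stable complex unless dissociation accelerates greatly.

Other groups' experience is mixed, so include a folding check and a gel-shift titration with trace RNA to test the expectation.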